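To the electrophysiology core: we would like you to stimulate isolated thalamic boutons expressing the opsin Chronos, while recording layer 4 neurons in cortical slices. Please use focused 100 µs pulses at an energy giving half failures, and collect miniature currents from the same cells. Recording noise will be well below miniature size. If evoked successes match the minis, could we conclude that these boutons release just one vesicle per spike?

Losing small events in the baseline would be the common objection, but your noise level answers it.

The harder issue is that you would infer a structure's normal output while exciting it directly, and only just enough. Under those conditions, output may reflect the weakness of the stimulus. With ChR2 at cerebellar mossy fiber terminals, near-threshold successes can be late, jittery and miniature-sized, although full responses are two to three times larger. Slow depolarization with reduced calcium entry is probably responsible.

If your boutons do likewise, ones that normally release several vesicles would appear to release one. The match alone would therefore not support your conclusion. This is a suspicion for Chronos in cortex, and even ChR2 results vary from lab to lab.

We propose checking each bouton across increasing energies, with 80–100 trials at each and a detection window of at least 10 ms. We will compare successes with minis only where amplitude and failure rate have plateaued and latency is stable. A small spot will provide isolation, tested by moving it off the bouton at the working energy. If successes outgrow the minis while isolation holds, threshold stimulation was understating release. If they stay miniature-sized on the plateau, your interpretation gains support.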